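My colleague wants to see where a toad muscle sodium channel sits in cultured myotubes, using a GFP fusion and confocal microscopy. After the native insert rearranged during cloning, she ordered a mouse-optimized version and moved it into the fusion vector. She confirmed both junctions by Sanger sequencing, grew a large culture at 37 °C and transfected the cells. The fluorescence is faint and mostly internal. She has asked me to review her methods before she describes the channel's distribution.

The usual response to a difficult insert is to buy an optimized gene and check its ends, but that assumes optimization has made it stable. A sodium channel gene can still rearrange in E. coli afterward, and an internal deletion can leave both junctions correct. Her images might show a damaged protein.

She should digest and sequence the entire plasmid from the tube she transfected, then repeat this after regrowth. Faint signal does not settle the matter, because intact channels can also express weakly. If the DNA holds up, no recoding is needed.

If it is altered, she can cheaply screen further colonies at 30 °C in a host suited to unstable plasmids while drafting a replacement. Continued rearrangement among independent clones calls for resynthesis aimed at the greatest possible difference from the toad DNA, with no amino acid changes. Poison frog NaV1.4 has been stabilized in this way, whereas another routine optimization could preserve whatever is causing the trouble.

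Her starting point should be sequence read directly from PCR-amplified toad cDNA. For each residue, she should take the codon least like the native one, choosing among equals the one least like the failed mouse-optimized version. Next she should eliminate any repeats, promoter-like stretches, extreme GC content or consecutive rare codons that result. The fraction of coding bases still matching the toad gene is her measure of identity. She should minimize it as far as is practical, since no safe level has been defined. After confirming the translation, she should order the design with the vendor's optimizer disabled.

The evidence for this remedy is narrow and does not cover her fusion vector, so the new plasmid needs the same digestion, sequencing and regrowth checks. She should also compare fluorescence and sodium current with mock-transfected cells. The recoded fusion can address protein location, but not native codon effects or regulation of the toad RNA.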